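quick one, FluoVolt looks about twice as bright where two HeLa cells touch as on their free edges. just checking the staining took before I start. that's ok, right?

Yes, that's what good staining looks like. Where two cells touch, two labelled plasma membranes lie much closer together than the microscope can resolve, so you see about twice the signal of a single free edge. If the free edges form continuous outlines and the interiors are comparatively dark, go ahead.

Rinse off the loading solution if you haven't already, and image in a clear, serum-free buffer such as HEPES-buffered saline with standard FITC settings. Record reasonably soon, ideally within an hour or so, because dye gradually moves inside the cells and adds fluorescence that doesn't respond to voltage. Find your cells in transmitted light, use the lowest excitation that gives a clean trace, and set the exposure so that the bright junctions don't saturate.

For single-cell measurements, draw your regions on the free edges, since a junction mixes signals from both neighbours. If only one of them changes voltage, the fractional response there will be roughly halved. Subtract a cell-free background and report the change relative to each region's own baseline, because raw brightness mostly reflects the amount of membrane and dye.

FluoVolt brightens on depolarisation, by up to about 25% per 100 mV. HeLa cells don't fire action potentials and have a modest resting potential, so real responses may be only a few percent. A short baseline recording and a buffer-only addition, if you're adding compounds, will show how much comes from bleaching or movement.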